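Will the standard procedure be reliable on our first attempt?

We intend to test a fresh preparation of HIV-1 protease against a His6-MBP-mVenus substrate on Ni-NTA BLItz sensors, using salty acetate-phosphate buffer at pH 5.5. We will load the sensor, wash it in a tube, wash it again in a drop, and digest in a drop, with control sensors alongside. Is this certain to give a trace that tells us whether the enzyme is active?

Expect it to work, and let the controls confirm each session. Signal falls moderately in the tube wash and stops falling in the drop wash. Inactive or fully inhibited protease then gives a nearly flat trace, while active protease gives a clear fall. This holds for short runs at room temperature and 2200 rpm, with 2 M NaCl and 5% glycerol.

The flattening might come from the drop or from earlier loss of loosely bound protein, so keep every step. Load 14 µM substrate in 4 µL for 60 seconds, wash in 250 µL for 60 seconds, wash in 4 µL of reaction buffer for 30 seconds, and digest in 4 µL. Add a DMSO-matched wash if the reaction contains DMSO. Never subtract the first wash, which overstates reaction drift.

If your controls decline even in drops, subtract a matched buffer blank, and try a pH above 6 if the enzyme tolerates it. If the blank and the inactive control stay nearly flat, accept a clear fall as an active preparation.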